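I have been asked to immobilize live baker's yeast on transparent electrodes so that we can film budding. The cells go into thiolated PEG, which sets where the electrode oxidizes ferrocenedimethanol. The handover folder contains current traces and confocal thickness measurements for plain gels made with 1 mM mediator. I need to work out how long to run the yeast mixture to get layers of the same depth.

My first instinct is to match the old charge, but living cells probably reduce the oxidized mediator, sending it back to carry current without crosslinking anything. Unless supply outruns that drain, waiting buys little. With E. coli, gel barely grows below about 2 mM, even at modest loading. I cannot assume yeast shares that cutoff. I'll start at 5 mM, then cover 0.5–5 mM for 10–120 s with yeast present, graphing thickness against integrated current for each concentration. Wherever charge climbs without gel, I'll add mediator. Timing comes last.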